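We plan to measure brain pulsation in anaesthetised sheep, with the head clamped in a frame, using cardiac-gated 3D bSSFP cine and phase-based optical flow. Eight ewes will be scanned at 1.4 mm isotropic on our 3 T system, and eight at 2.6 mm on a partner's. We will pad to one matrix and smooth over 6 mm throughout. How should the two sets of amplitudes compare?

Head movement is the usual worry, but your frame takes care of that.

I would look instead at sampling on two different grids when movement is deduced from brightness. A large sample blends neighbouring materials, and if the blend brightens or dims, an algorithm may report travel where there was none. Blending therefore need not weaken the answer.

Your 2.6 mm voxels will mix more brain with cerebrospinal fluid, so I suspect that the partner's ewes will appear to pulsate more. You could mistake that for a difference between flocks.

The direction comes from human brain cine, where this method can overestimate displacement once voxels exceed about 1.8 mm, even with matrix and physical smoothing matched. The evidence is qualitative, mixing is only the suspected cause, and sheep may have a different limit. Ask your partner to acquire at 1.4 mm too. If that is impossible, scan the same ewe twice at each resolution on one scanner, and keep the sets separate unless the difference between resolutions falls within the difference between repeats.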